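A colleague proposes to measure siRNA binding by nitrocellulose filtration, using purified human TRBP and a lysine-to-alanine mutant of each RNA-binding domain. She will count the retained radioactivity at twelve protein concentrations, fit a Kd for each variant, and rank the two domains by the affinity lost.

Filter counts measure retained RNA without revealing how many proteins accompany it. That matters because, on gels and columns, these weaker-binding TRBP mutants form oversized siRNA complexes that grow with protein concentration. Her filters could hide the same change. She should begin with gel filtration of every variant, including wild type, at 330, 650 and 1,300 nM protein with 300 nM siRNA. I would approve the ranking only for steps of like stoichiometry. Larger or growing complexes should be listed by size and apparent Kd, with the domains left unranked.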